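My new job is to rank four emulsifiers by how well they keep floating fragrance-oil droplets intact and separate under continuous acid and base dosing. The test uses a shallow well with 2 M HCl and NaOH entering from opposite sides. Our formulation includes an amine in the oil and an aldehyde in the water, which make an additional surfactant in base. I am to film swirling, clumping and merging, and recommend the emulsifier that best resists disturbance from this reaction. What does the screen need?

My first thought is to reward the calmest well, but that assumes the reaction causes the swirling. In one emulsifier-stabilised amine and aldehyde system, opposed feeds set up two vortices even when no product can form. Clustering there does need the product. I do not know whether our oil behaves the same way, but a combined disturbance score could make me reject a good emulsifier for motion caused by the dosing.

The essential step is to give every candidate its own runs without product. I cannot share one blank among them, because the emulsifier itself might influence the flow.

1. I will use a 12 mm well containing 160 µL at an initial pH of 2. Each feed will run at 90 µL/h, with a perpendicular outlet removing 180 µL/h. Depth and droplet loading will stay fixed.
2. For each emulsifier, I will prepare the complete formulation, one lacking only the amine, and one lacking only the aldehyde. All three get the same acid and base feeds.
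3. I will sketch the flow pattern and average droplet velocities over 120 s.
4. In separate columns, I will record the fraction of droplets clustered and the number that merge or break over a fixed exposure time. Touching droplets may still be intact.
5. I will compare each column across the three formulations. Anything that disappears or clearly weakens in both omissions involves the product. Anything that changes in only one points to that ingredient. Circulation that carries on regardless is background.
6. If clumps form without a precursor, I will look at the candidate itself, since another strong surfactant in the bath can cluster droplets without any reaction.

I will recommend the emulsifier with the least merging, breakage and clustering in the complete formulation, and count swirling as disturbance from the reaction only where both omissions markedly reduce it.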